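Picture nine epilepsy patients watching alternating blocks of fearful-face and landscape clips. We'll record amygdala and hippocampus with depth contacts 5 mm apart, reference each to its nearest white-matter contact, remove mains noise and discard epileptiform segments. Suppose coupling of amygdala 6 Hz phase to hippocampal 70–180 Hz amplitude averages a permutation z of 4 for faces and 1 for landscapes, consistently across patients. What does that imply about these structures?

We read each z as the distance between the observed coupling and what we get after scrambling the timing between the signals. A value of 4 is well beyond chance, whereas 1 is unremarkable. Because the difference recurs across patients, it does not rest on one unusual electrode, and we can test it directly with a paired comparison.

We might wonder about the eye muscles, since people scan faces and landscapes differently and saccades produce brief broadband potentials. To explain our result, those potentials would have to survive referencing at the hippocampus and arrive at a consistent phase of the amygdala's 6 Hz activity. Inside the skull, this contamination is strongest near the temporal pole, just behind the orbit. Our hippocampal contacts lie several centimetres from the muscles, with references probably only 5 to 10 mm away. Each contact and its reference therefore see nearly the same weakened muscle signal, and subtraction removes most of it while preserving locally generated high gamma. Eye muscle activity is thus an unlikely source of a strong effect across nine separate implantations.

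We conclude that hippocampal high-gamma activity, an index of local population firing, is more tightly timed to the amygdala's theta phase during fearful-face clips than during landscapes. This fits an amygdala influence on the hippocampus, although coupling alone does not say which drives which. The two structures are more strongly coordinated while people view fearful faces.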